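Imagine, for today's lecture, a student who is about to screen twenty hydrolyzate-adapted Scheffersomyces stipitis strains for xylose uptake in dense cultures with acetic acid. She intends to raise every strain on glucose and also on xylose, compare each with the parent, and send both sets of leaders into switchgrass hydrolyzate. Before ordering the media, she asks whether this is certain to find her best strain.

No, it isn't certain, but it is the right plan. In this assay, the sugar that the cells grew on changes who wins. Strains first adapted to ammonia-pretreated corn stover hydrolyzate stand out when they come from xylose. Strains adapted only to dilute-acid switchgrass liquor stand out when they come from glucose, at two to three times the parent's rate. Use just one sugar, and you can lose about half of your improved strains.

Why no guarantee? We know this reversal for one liquor-adapted line from NRRL Y-7124, in defined medium. She can't count on the same pattern with another parent, a light inoculum or younger precultures.

So here is how she should run it. Each strain, parent included, gets 96 hours at 25°C and pH 6 in defined medium, once with 150 grams per liter of glucose and once with 150 of xylose. At harvest she notes leftover sugar and ethanol. You might assume that the liquor strains are better at changing sugars, and perhaps they are, but they could also be leaving the flask in better condition.

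Next she pitches at an A620 of 50 into defined medium at pH 6.0, with 75 grams per liter of xylose and 5, 10 or 15 of acetic acid. She averages specific uptake across those three levels and draws up two league tables, each against the parent grown on the matching sugar.

Now, she will be tempted to trust the glucose table more if her hydrolyzate is rich in glucose. She shouldn't. It is a weak guide to that material, and the strain in last place can turn out to have the highest volumetric ethanol productivity.

Tell her to order both sugars, promote the top of both tables, and choose her strain in the real hydrolyzate on volumetric and specific rates together.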